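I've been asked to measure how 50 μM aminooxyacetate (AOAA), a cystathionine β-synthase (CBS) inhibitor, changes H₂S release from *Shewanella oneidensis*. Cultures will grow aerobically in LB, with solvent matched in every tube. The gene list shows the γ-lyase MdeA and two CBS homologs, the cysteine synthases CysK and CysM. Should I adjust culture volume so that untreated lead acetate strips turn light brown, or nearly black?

I needn't worry about a solvent effect, since every tube gets the same amount. Black controls would leave plenty of room for fading, but that assumes I know the direction from the drug's label. Reagents act on chemistry, and whatever shares that chemistry can move the result. The zinc chelator TPEN also pulls copper out of cells, so copper's effects get attributed to zinc.

What shares the chemistry here? AOAA attacks pyridoxal phosphate, which cysteine synthases also use, and they take sulfide up. If they slow while MdeA keeps working, more gas will reach the paper. A black strip can't get blacker, so I would record no effect and miss the sink altogether.

Light brown it is. I can't count on LB making cysteine synthesis irrelevant, because in this species both 50 μM AOAA and loss of cysK raise H₂S in that medium. Blocked consumption by CysK is the likeliest explanation, though it's an inference. I'll pilot volumes that leave 2% lead acetate strips unsaturated after about 20 hours, normalize to cell density, and quantify with methylene blue. I'll also include a cysK deletion and its complemented strain. If I'm right about the target, AOAA should add little to the deletion's staining.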